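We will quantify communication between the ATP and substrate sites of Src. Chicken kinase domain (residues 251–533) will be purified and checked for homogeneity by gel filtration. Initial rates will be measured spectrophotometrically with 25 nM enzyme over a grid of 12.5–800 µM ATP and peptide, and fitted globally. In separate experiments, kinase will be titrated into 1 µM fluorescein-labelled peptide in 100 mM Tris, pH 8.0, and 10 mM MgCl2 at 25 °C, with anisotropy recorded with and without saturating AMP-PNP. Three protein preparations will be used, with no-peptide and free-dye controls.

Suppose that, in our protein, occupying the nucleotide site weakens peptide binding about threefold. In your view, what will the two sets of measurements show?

If this work gave a wrong coupling factor despite clean controls, the likeliest source would be the anisotropy plateau. Src binds peptides weakly, so the titration may need kinase at tens to hundreds of micromolar. An unfinished curve could confuse weaker binding with a smaller signal change. The free-dye control would reveal viscosity effects or dye sticking, but not this ambiguity. However, the 1 µM probe should be well below the dissociation constant, and titrating far enough to show clear curvature should resolve a threefold shift. This affects precision more than direction.

A second possibility is that KM fails to track affinity because product release limits turnover. That could alter the kinetic coupling factor, but nothing given suggests that it would erase it, and the independent binding experiment would expose a discrepancy.

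Both measurements should therefore show negative coupling. Apparent peptide KM should rise with ATP, and ATP KM with peptide, each by roughly twofold or a little more across the finite grid, with a global coupling factor near three. Saturating AMP-PNP should shift the anisotropy curve towards higher kinase concentrations, raising the peptide dissociation constant about threefold.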